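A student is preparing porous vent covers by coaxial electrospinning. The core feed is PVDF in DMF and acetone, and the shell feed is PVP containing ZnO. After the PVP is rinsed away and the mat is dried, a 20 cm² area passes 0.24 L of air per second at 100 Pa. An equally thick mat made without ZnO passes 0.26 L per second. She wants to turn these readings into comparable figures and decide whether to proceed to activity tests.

The core is dissolved PVDF, which hardens through solvent loss alone. That determines what the flow readings mean.

Air crosses a mat through the gaps between fibers, and those gaps survive shell removal if the cores can support themselves. A liquid silicone core must crosslink to do so. With ZnO in its shell, it can instead end up as a sealed film, which is why silicone is cured and washed before particles are attached. PVDF needs no crosslinking, so the ordinary preparation and calculation apply.

The gaps act as parallel channels. At fixed pressure, doubling the area A therefore doubles the flow Q, and the figure that characterizes the mat is q = Q/A. Here A is 0.0020 m², so q is 0.24/0.0020 = 120 L/(m²·s) with ZnO and 0.26/0.0020 = 130 L/(m²·s) without it.

Both mats are open, and replicates would show whether the small difference exceeds normal scatter. She can keep her spinning procedure, measure how much ZnO survived rinsing, and test activity against the plain mat under identical light.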